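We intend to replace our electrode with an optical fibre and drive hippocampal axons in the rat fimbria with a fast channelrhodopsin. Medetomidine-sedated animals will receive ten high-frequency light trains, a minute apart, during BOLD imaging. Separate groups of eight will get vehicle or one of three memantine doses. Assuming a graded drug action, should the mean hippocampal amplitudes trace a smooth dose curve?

Each point will pool several subjects whose excitable tissue has been driven hard. Such a drive can trigger an all-or-none event in some and spare others. If the event has lasting effects, each point's height reflects how often it happened as well as the dose.

Electrical fimbria/fornix trains divide rats in this way. Around half have a prolonged first hippocampal response, probably owing to afterdischarges, and go on to give larger late responses. Light recruits axons differently, so I can't promise the same division. If it occurs, expect a bumpy curve, with groups rich in prolonged sessions sitting too high. You might mistake one for a biphasic drug action.

To find out, normalize each hippocampal trace to its starting baseline and measure recovery from the first train, with doses concealed. One pattern needs no split. With two clusters, assign every session a class before averaging, and confirm afterdischarges by field recording if you can. Draw a dose curve within each class from the late plateau, likely trains five to ten, allowing for perhaps only four rats per point. Memantine could also change how often prolonged responses occur, so plot that fraction against dose, together with the pooled curve.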